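Moving liquid can dislodge what is weakly attached, and the consequences can pass for biology. I've been reading about membrane bulges on antibiotic-treated bacteria. Gentle perfusion detaches some, which stop growing and persist, probably explaining part of their longer survival under flow. A perfused treatment can thus receive credit that belongs to the handling.

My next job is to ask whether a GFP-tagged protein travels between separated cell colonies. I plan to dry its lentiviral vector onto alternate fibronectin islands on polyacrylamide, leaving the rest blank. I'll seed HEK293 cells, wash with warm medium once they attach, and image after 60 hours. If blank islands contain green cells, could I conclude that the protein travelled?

My wash also passes over barely anchored material, and anything it frees could later look like a finding. It matches the perfusion, with vector or settling cells as the possible counterparts of the bulges. Green cells might simply be making the protein themselves, so I would overestimate transfer and couldn't draw that conclusion.

Rinsing these arrays, before seeding or after attachment, can increase cross-contamination, whereas undisturbed vector largely stays where it is printed. I'll seed unrinsed, leave the dish for 30 minutes at room temperature, and incubate in the original medium. Since occasional cells still relocate, I'll measure that background with a nuclear marker on a matching array.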